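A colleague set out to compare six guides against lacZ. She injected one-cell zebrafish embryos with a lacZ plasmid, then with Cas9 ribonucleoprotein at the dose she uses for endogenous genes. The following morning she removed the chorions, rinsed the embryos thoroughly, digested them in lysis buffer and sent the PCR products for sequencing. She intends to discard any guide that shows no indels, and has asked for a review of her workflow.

She should keep all six for now, because this preparation can produce false negatives. Her rinses removed external DNA, but the lysate still contains cytoplasmic plasmid, which probably avoids the cutting and repair that happen in nuclei. A trace dominated by those copies can look unedited even when the guide works.

The essential correction is to fractionate fresh embryos before digestion. She should crush 20 washed embryos in 20 µL of ice-cold buffer and collect the pellet at 10,000 × g for 8 minutes. She should then suspend it in 200 µL, place 200 µL of 1 M sucrose in PBS underneath, and centrifuge cold at 5,000 × g for 8 minutes. After repeating that sucrose spin, she can lyse the nuclear pellet. She should also double her ribonucleoprotein, to roughly 3 fmol. A test-tube digest would be no shortcut, as it predicts embryo editing poorly.

How much the cytoplasm dilutes the signal has not been established. Sequencing the first supernatant beside the nuclei will tell her whether the separation helped.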